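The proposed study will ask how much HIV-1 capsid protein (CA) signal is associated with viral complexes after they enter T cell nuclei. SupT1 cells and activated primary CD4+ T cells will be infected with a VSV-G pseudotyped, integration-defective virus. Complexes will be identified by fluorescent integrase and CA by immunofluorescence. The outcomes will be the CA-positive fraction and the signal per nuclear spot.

The primary analysis will use only samples treated with both PF74 and methanol. Although either is adequate in HeLa-derived cells, a single treatment leaves nuclear CA poorly accessible in these T cells and would falsely indicate uncoating. Cytoplasmic staining will not be accepted as validation.

Cultures will receive 15 µM PF74 from hour 22 until fixation at hour 24. Processing will consist of 15 minutes in 4% formaldehyde, 10 minutes in 0.5% Triton X-100 and 10 minutes in ice-cold methanol.

Objects will be segmented in three dimensions on integrase, with CA intensity normalized to glass-bound virions in the DMSO control. Because laboratories disagree about whether PF74 removes nuclear spots, counts per nucleus will be compared with that control and any deficit reported as a possible selection bias. Intensity will be stated per spot, as capsids can cluster.

Location, capsid integrity and DNA exposure can all change under PF74 and will be measured in parallel cultures without it. Weak nuclear signal will be considered evidence of CA loss only after both treatments.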